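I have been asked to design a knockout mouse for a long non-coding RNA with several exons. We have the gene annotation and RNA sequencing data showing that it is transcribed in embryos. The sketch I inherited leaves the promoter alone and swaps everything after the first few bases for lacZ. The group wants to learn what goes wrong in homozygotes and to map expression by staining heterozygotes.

I am being asked for two things, and they may pull against each other. Removing nearly everything gives the surest null. It also removes most of exon 1 and the first intron, which might hold elements the reporter needs. Sparing them is safer for staining, but the leftover RNA could still function.

Since we need both answers, I will propose the full deletion plus a replacement from exon 2 onward, and compare their phenotypes. Each lacZ gets its own start codon and Kozak consensus.

I must not treat abnormal homozygotes as proof that the reporter works. Losing the RNA and making the enzyme are separate events.

For each allele, I will stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, beside wild-type littermates and a proven lacZ line. I will also run in situ hybridization on wild types of that age. Blank heterozygotes, with RNA present and a blue control, would implicate the allele.

Exon 1 reporters often work, and the direct evidence of failure is limited to Hotair, so I will present this as a precaution.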